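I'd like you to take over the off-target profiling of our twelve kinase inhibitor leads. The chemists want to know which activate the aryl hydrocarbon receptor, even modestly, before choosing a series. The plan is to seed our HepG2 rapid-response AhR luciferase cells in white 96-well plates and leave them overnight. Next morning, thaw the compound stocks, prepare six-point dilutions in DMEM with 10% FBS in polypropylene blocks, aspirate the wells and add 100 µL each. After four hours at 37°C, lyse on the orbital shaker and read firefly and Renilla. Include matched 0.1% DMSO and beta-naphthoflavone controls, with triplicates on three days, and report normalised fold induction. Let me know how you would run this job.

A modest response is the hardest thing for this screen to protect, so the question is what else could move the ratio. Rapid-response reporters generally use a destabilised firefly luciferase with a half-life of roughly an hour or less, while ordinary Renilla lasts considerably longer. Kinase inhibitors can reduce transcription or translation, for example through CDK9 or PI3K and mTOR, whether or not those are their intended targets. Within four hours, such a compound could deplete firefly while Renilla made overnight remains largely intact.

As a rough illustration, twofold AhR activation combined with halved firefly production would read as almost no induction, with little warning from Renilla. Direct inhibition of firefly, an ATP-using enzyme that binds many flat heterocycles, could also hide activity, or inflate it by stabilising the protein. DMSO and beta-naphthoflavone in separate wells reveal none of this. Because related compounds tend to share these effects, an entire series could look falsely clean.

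A parallel plate expressing the same firefly constitutively would expose those effects.

Fold induction also has a denominator, which affects every lead. Is AhR actually quiet in the vehicle wells? They receive fresh DMEM, whose tryptophan can form potent agonists, and a rapid reporter read four hours later is well placed to catch the response. A lead adding one unit to a baseline of one reads as twofold, but on a baseline of twenty it vanishes into the noise. Serum can bind or supply ligands, so the background may also shift between runs. Normalising cannot recover that sensitivity, and beta-naphthoflavone could still look convincing. So short an exposure can be done without medium.

Run the screen with two changes. First, rinse gently and dose in 100 µL of warm PBS with matched 0.1% DMSO, confirming that cells stay attached and that the raw vehicle signal is low and steady across days. Second, run the constitutive firefly plate in the same way. Report the activities as specific to PBS, because rankings may change in serum.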